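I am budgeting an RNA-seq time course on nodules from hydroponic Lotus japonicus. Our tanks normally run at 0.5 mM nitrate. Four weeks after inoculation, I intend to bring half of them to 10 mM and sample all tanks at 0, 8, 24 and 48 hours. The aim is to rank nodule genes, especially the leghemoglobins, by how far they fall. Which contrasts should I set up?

The natural first choice is to contrast dosed tanks with ordinary tanks at each time. However, just two days at 0.5 mM can roughly halve leghemoglobin transcripts, some more than others. That baseline could compress your fold changes and reorder your ranking, however deeply you sequence.

Run every tank nitrogen-free from inoculation instead. At time zero, start separate 0.5 and 10 mM arms, keeping untreated and matched KCl tanks nitrate-free. Contrast each arm with untreated tanks sampled simultaneously. The effect of continuous 0.5 mM is uncertain, so add ordinary tanks if you need to know it.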